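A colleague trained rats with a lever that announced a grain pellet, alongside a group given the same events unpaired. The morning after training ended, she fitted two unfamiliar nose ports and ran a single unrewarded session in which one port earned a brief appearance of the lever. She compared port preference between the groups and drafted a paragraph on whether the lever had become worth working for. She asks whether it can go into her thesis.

Keep the single-session analysis and write it up. First tests are a concern with ethanol cues, where preference may surface only later, and only among rats that engaged the lever in training. That calls for about four daily tests, even after brief habituation. Her cue announced grain, and food cues commonly work in one session with no habituation described.

She should report the paired group's active-minus-inactive difference minus the unpaired group's. Since findings differ across laboratories, she should check its confidence interval to see how firm a conclusion her own data allow.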